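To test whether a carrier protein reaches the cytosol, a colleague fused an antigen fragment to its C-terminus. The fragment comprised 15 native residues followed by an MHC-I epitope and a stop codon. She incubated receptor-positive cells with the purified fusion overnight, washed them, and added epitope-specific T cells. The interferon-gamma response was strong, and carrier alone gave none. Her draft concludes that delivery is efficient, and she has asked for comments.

This experiment cannot yet support that conclusion. Because the epitope already has its final C-terminus, the fusion can load surface MHC-I without entering a cell. That route can supply most of the signal, and a carrier lacking the epitope cannot reveal it. Better controls would expose the background, but only a new construct will remove it.

Keep the upstream flank and add about 13–16 native residues after the epitope, so that presentation requires a proteasomal cut. Avoid tails shorter than seven residues, which block outside loading but appear to be removed poorly. These lengths rest on one epitope and one antibody platform, so screen several.

Incubate cells with each fusion at 0.2–1 µM for 3 hours at 4 °C and, separately, for 18 hours at 37 °C. Choose the strongest construct that activates T cells only after the warm incubation.

Then confirm the route. An escape-deficient carrier and HLA-matched cells lacking the receptor should both give background. TAP knockout should substantially reduce presentation, and proteasome inhibition should nearly abolish interferon-gamma release while sparing the response to pulsed minimal peptide.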